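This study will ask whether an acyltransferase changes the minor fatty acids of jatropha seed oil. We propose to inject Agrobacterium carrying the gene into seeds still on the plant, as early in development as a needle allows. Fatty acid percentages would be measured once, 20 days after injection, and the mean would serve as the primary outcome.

**Analysis plan**

Seed survival will be checked first. In IN15 castor given AGL1 at 26°C, injection 20–30 days after pollination aborts nearly all seeds within 20 days, whereas 40-day injection loses half or slightly more. Those ages may not transfer, so we will stage jatropha seeds and follow younger and older injected groups for 20 days.

We will then inject at a stage combining adequate survival with active oil synthesis, scaling numbers for losses and nonexpression. Because an early rise can disappear, as with glycinin-driven LfKCS in castor, we will compare expressing seeds with age-matched empty-vector controls on days 5, 10 and 20.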